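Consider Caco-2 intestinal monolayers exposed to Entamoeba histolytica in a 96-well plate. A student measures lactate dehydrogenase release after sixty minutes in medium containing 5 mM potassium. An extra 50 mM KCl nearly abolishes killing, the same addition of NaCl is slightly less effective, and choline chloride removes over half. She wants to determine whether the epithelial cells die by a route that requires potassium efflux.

Her plate shows how much protection a large dose gives, but selectivity lies in how little salt suffices. Sodium and choline are active in this assay, and near saturation even a roughly threefold advantage for potassium can disappear.

She should test each chloride at 0, 1.6, 3.1, 6.25, 12.5, 25 and 50 mM added, and potassium sulfate at half these values. Salts go in just ahead of the amoebae. Parallel wells without amoebae supply the background to subtract and identify injurious doses to omit.

With zero-addition killing defined as 100%, she fits B + (100 − B)/(1 + (c/IC50)^h), where c is added cation, B is residual killing, h is steepness and IC50 is the midpoint concentration. The decisive quantities are the control IC50s divided by the KCl IC50. Confidence intervals lying above one support selectivity, provided the sulfate matches KCl per unit of potassium.

The amoebae share the medium, however. To establish efflux from the host as the mechanism, she must also show that silencing Caco-2 channels protects and that potassium falls before lysis.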